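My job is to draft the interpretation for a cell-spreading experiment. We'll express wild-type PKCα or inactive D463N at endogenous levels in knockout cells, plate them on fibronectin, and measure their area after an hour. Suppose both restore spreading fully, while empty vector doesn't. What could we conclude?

There's only one mutant, and unintended losses can inflate the importance of an intended one. Deleting yeast FLO11 to make colonies smooth, for instance, changes many genes that smoothness itself doesn't. D463N has extra defects too: it binds ATP over 1,000-fold more weakly than wild type, and can fail where inactive D463H works. Accounts conflict, so a failed rescue would need checking against D463H.

But that trap needs a failure to misattribute, and we're supposing success. Whatever else D463N has lost, it certainly lacks catalysis, and the cells spread anyway, with no endogenous PKCα to help. I'd write that PKCα catalysis is dispensable for spreading under these conditions, and I wouldn't need a second mutant to say so.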